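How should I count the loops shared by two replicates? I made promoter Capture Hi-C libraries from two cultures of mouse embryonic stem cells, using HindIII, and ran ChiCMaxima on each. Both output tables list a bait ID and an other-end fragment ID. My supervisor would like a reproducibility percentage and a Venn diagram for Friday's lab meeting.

Best answer: Match by distance, because sparse sampling often moves peaks several fragments between good replicates. Joining on IDs gives under 10% agreement with ChiCMaxima and up to about 50% with GOTHiC, whose loops are not necessarily better.

Measure each call's distance to the nearest same-bait call in the other replicate, and choose a tolerance from that distribution, typically 20 kb. Report exact and tolerant agreement with their denominators. Tolerant matching raises agreement but cannot pinpoint individual enhancers. Results vary between labs, so overlay your smoothed bait profiles to confirm that peaks recur.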